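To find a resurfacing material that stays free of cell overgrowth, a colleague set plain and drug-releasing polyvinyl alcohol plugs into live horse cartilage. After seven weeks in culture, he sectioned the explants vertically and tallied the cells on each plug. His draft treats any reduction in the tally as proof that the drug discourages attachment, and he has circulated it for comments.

Chondrocytes reaching a plug in prolonged culture seem to escape mainly from eroding articular surface. A cleaner plug could therefore mean that the drug preserved the cartilage.

He should grade that surface blind in every counted section (0 smooth, 1 thin outer layer lost, 2 moderately eroded, 3 wholly lost), then compare explants overall and at similar grades. Fewer cells at equal erosion would better support his claim. Without overlapping grades, he cannot tell.

This check is unvalidated and laboratories' findings conflict, so he should test the relationship in several horses.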